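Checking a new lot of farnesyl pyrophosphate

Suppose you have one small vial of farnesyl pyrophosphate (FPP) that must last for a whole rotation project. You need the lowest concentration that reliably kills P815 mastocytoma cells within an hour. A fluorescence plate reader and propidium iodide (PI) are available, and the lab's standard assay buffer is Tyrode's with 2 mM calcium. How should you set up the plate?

Start in plain saline and supply calcium last. Killing these cells in calcium-containing physiological buffer can use several times more FPP.

1. Wash twice with calcium-free PBS, because killing depends on calcium and carryover could start it early.
2. Dispense 100,000 cells per well in 80 µL calcium-free saline containing PI. Hold KCl at 0–5 mM, as high potassium slows or prevents death.
3. Reserve FPP-only and calcium-only wells to show that both are needed. For a protective control, pretreat with 100 µM triphenylphosphine oxide for 20–30 minutes.
4. Add 20 µL FPP in saline to reach 0, 6, 9, 12, 18, 30 and 60 µg/mL. This brackets the expected onset near 10 µg/mL.
5. Wait 10 minutes, then trigger killing with CaCl₂ at 2 mM final. Record PI for an hour and look for precipitate, since pyrophosphates can form poorly soluble calcium salts.

Any saving may reflect the saline's composition, and the wait is not a proven improvement. Adopt the lowest dose that kills reliably, and retitrate whenever the buffer or cell type changes.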